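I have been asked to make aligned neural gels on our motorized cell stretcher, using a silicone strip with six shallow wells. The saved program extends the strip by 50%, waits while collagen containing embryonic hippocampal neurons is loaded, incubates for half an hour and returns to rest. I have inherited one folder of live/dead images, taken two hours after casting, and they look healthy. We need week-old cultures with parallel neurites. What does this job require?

These images come from cells that were locked into solid collagen, squeezed as the motor returned, and photographed soon afterwards. Neurons treated this way can stain as live and still be mostly dead by day 3, even if they were round when compressed. A motor shortens the gel just as a hand clamp does, so the folder cannot reassure me.

My main edit is to move the return ahead of incubation. While the collagen is partly liquid, short fibrils can apparently swing into line, and even 50% is tolerated.

I will load cold mixture into dopamine-coated wells, wait about five minutes at room temperature, return the motor, and then give the strip 30 minutes at 37 °C before feeding. I can also drop to 35%, since alignment levels off near 30%.

A warm stage would speed gelation, and nobody knows the last safe moment. I will therefore image labelled collagen on this instrument and take the earliest release that aligns it across the stretch axis. On day 3, I will check staining and metabolic activity against an unstretched strip.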